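Rebuilding a bacterial phage-defence plasmid is meant to reveal what one chosen mutation does. Yet passage through a standard cloning strain can return copies damaged elsewhere, possibly because intact ones harm the host. The later assay then misleads, however carefully it is performed. Any material that must be multiplied before use can lose its defining property along the way, as users of our cytometry core should bear in mind.

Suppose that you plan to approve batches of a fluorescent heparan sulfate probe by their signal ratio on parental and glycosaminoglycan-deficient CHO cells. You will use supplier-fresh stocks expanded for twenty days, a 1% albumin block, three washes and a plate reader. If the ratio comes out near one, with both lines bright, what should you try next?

The mutant line, like the plasmid, will have been propagated on trust, and your probe stands to be blamed as the chosen mutation was. If the supposedly negative cells carry its target, you could reject a good batch as nonspecific.

Heparan sulfate-positive cells can be present in a fresh mutant stock and dominate it within weeks. Their source is unknown, and no change of growth conditions is known to prevent this, so the remedy is to find and isolate the right cells.

Before adjusting blocking or washes, bring us both lines at the assay passage, stained with the independent antibody 10E4 and a viability dye, plus secondary-only tubes. If the mutant histogram shows positive cells, subclone at 0.5–1 cell per well and stain about twenty single colonies. Freeze a negative clone promptly, retest the probe on it, and restain whenever you assess a batch.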